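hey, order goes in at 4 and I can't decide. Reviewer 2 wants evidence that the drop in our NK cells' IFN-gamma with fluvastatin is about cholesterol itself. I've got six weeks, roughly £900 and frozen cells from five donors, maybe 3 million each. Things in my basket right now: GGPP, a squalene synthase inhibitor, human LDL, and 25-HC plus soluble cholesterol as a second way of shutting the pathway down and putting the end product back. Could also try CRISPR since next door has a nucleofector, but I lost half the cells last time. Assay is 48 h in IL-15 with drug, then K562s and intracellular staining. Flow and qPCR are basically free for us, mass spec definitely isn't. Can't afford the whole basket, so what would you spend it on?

I'd buy GGPP, the squalene synthase inhibitor and LDL, plus a little mevalonolactone, which is cheap. If that tops £900, drop the LDL. Statin effects on NK cells often come from lost prenylation, so my bet is that GGPP rescues and you end up revising the cholesterol claim.

Alongside vehicle and fluvastatin alone, run these for the full 48 h:

- Fluvastatin plus 100 to 500 µM mevalonate should restore IFN-gamma if the effect is on target.
- Fluvastatin plus 10 µM GGPP tests prenylation without replacing cholesterol.
- The squalene synthase inhibitor alone (try 1 to 10 µM for TAK-475) blocks sterol synthesis while sparing prenylation.
- Fluvastatin plus 50 µg/mL LDL tests whether supplying cholesterol is enough. Keep LDL refrigerated and don't vortex it.

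If the inhibitor mimics fluvastatin and LDL rescues but GGPP doesn't, you have a good case for cholesterol. The reverse points to prenylation, which still answers the reviewer. Partial rescue by each would justify combining them.

Skip 25-HC, because it also affects LXR and wider NK metabolism. Adding soluble cholesterol may simply cancel its repression of the pathway, so you couldn't interpret that rescue without showing that HMGCS1 and LDLR stayed low. CRISPR would cost too many cells. With fluvastatin, soluble cholesterol is your cheap fallback if LDL is unaffordable or poorly taken up, though its cyclodextrin carrier can alter membranes itself.

Pilot doses on one donor, then run all five in duplicate at about 50,000 NK cells per round-bottom well. Include each supplement alone, matched solvents, no-K562 wells and a viability dye. Keep your original serum conditions, and wash before adding K562s so the targets aren't treated too.

Use your free qPCR for HMGCS1 and LDLR, which should rise with sterol shortage and fall with LDL, and add filipin staining if you have it and a UV laser. Without evidence that the inhibitor and LDL worked, a negative result won't convince Reviewer 2.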